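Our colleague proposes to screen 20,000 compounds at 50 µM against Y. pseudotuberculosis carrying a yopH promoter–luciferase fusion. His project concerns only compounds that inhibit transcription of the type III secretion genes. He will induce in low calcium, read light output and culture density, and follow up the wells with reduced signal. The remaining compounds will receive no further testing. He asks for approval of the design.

Discarding reporter negatives is a problem when the goal is to find secretion inhibitors in general. A compound can reduce secretion by 30–50% without detectably affecting the yopH reporter or secretion gene mRNA, and a search for such compounds must measure secretion throughout the library.

His project, however, is confined to transcription. An inhibitor of secretion gene transcription lowers the reporter directly, with no need for feedback from the secretion apparatus. A compound that reduces export while leaving transcription intact is a correct negative for him. The reporter measures what he is looking for, and he can follow the usual sequence.

1. He should pregrow the reporter strain in low-calcium medium at 26 °C and distribute it into plates containing compound or matched DMSO.
2. Each plate should carry replicate DMSO wells and medium blanks. An uninduced culture will show the range of the signal.
3. After the shift to 37 °C, he should read luminescence and density at a fixed time when the controls are clearly induced.
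4. He should subtract the blanks, divide light by density, and express each well relative to DMSO on the same plate. The spread of the replicates should set the hit threshold.
5. Hits should be repeated over a range of doses, with toxic compounds removed.
6. A strain expressing the same luciferase from an unrelated promoter will expose luciferase inhibitors and general effects on expression.
7. Finally, he should confirm by quantitative RT-PCR that the surviving compounds lower secretion gene mRNA.

Spinning every plate and transferring supernatants would add labour to find compounds outside his project. The design is approved with the reporter as the primary screen.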